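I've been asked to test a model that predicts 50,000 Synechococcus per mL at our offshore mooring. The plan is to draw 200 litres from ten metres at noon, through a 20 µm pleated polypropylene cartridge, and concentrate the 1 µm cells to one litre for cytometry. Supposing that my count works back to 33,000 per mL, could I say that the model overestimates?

I would be describing the original water from what survives a separation. If some target follows the rejected material, back-calculation quietly treats it as never having existed.

That reminds me of BAFF, an immune protein whose complex with a soluble receptor precipitates in the cold, for reasons unknown. Anyone who spins it cold and keeps only the liquid finds almost none. My equivalent of that pellet is the spent cartridge, although the mechanism need not be shared. My count would be low, and I might reject a correct model.

A 20 µm pleated cartridge can return only about two thirds of 1 µm cells, probably because its fibres intercept them. That alone would explain 33,000. I'll start instead with 35 µm pleated polypropylene, which can give over 90%, much like a 5 µm track-etched membrane. Since few cartridges have been tested, I'll run counted culture through both in replicate, looking for a recovery ratio near one. Then I'll measure cells in and cells out with 200 litres from the mooring before judging the model.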